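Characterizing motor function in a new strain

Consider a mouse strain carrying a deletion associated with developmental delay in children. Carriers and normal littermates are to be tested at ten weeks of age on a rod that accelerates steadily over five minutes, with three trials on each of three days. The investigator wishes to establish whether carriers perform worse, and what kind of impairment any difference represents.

A mouse that can no longer keep up often grips the rod and revolves with it. Genotypes may differ mainly after this point. Ending the trial there conceals such a difference, while recording the fall alone invites a mistaken diagnosis of incoordination.

Three observations are therefore taken from each trial: when the first complete passive revolution occurs, how many occur, and when the animal falls or times out. Walking time runs to the first revolution, or to the end if there is none. Then:

Remaining time = total time − walking time.

Each time, and the revolution count, is analyzed by genotype and sex in a repeated-measures model. The mean differences in the two phases add to the total difference and so reveal its source.

Reduced walking time is compatible with incoordination. Preserved walking followed by fewer revolutions and an earlier fall suggests a problem of grip or motivation. Walking counts as preserved only when its confidence interval excludes a meaningful loss, and a claim of weakness requires a weight check and direct strength testing.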